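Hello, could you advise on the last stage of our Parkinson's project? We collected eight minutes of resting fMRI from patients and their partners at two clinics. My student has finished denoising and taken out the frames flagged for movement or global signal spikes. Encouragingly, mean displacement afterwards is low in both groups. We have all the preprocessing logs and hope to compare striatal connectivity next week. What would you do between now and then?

I would first find out whether connectivity tracks frame loss. A patient with bursts of movement could lose much of the scan, leaving distorted estimates and a reassuringly low mean.

Have your student extract each person's scrubbed-frame count, retained proportion and mean displacement over retained frames. With equal frame totals, the first two will give matching answers.

Separately for each clinic, correlate these measures across people with all connections among a fixed random set of 1,000 grey matter voxels. Repeat with permuted measures, then calculate the area common to the real and permuted densities. Each should exceed 95%, which is a working convention.

If even one misses, review the denoising and images. Remove unusable scans and anyone more than three interquartile ranges below the lower quartile for retention or above the upper quartile for motion. Then rerun everything. You can next try dropping the lowest-retention people individually until all checks pass, but needing many exclusions means the denoising should change.

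Finalise this before examining striatal differences, and publish both the initial and final overlaps.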